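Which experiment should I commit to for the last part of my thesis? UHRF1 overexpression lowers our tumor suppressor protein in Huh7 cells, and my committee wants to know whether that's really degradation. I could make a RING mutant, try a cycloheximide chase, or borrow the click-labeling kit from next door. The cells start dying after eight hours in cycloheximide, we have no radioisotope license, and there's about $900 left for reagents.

Commit to a short cycloheximide chase, but run RT-qPCR first. UHRF1 maintains DNA methylation and can silence tumor suppressors, so reduced transcription is a strong possibility.

1. Measure mRNA in control and UHRF1 cells, with three biological replicates and two reference genes, for roughly $150 to $250. If it falls about as much as the protein, reserve money for promoter bisulfite sequencing.

2. Chase at 0, 1, 2, 4 and 6 hours in about 50 µg/mL cycloheximide, three times, allowing around $300. Normalize each line to its own time zero, keep exposures linear, and blot c-Myc to confirm the drug worked. Add a six-hour sample with 10 µM MG132. Faster loss with UHRF1 that MG132 prevents supports proteasomal degradation, while matching decay with lower mRNA supports reduced synthesis.

3. Borrow the click kit if the protein barely falls in six hours, because flat curves settle nothing. An AHA pulse followed by a methionine chase can run for 24 to 48 hours. You will need to capture the labeled protein and blot for your target, so check that the kit supports biotin enrichment.

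I would skip the RING mutant. UHRF1 also uses that domain to ubiquitinate histone H3 and recruit DNMT1, so losing the effect would fit either mechanism and leave your committee's question open.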